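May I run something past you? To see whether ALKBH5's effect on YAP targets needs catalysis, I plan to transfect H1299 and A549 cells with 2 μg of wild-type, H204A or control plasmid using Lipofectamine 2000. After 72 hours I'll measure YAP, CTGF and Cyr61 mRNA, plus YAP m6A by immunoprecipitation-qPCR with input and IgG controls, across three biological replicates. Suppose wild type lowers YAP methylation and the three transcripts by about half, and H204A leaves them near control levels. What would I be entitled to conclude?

A catalytic-mutant comparison comes from work on purified enzymes, where equal amounts of folded protein can be supplied. In cells, it relies on the mutant accumulating and meeting its substrate much as wild type does, which equal plasmid mass does not guarantee.

H204A could therefore look inactive because it is scarce or binds RNA poorly. However, His204 is an iron ligand, and replacing it directly disables the chemistry while leaving the main RNA-contacting surfaces in place. To turn a twofold effect into almost nothing under strong overexpression, a loss of abundance or binding would probably have to be severalfold. That is possible but unlikely for this substitution, and an ALKBH5 blot on parallel wells would settle the abundance question.

The immunoprecipitation also relies on distinguishing less methylation from less RNA. Halving YAP mRNA would halve the amount precipitated even with unchanged methylation, but normalising to input accounts for this. Reduced fractional recovery, well above IgG background, supports lower methylation, although it does not give exact site occupancy.

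The result would support the conclusion that overexpressed ALKBH5 needs its catalytic activity to lower YAP m6A and YAP, CTGF and Cyr61 mRNA in these two lines, assuming comparable protein expression. It would be consistent with direct demethylation of YAP mRNA driving the changes, but would not establish that sequence, since another ALKBH5 substrate could be responsible. That further claim would need YAP methylation-site mutants or a YAP rescue.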